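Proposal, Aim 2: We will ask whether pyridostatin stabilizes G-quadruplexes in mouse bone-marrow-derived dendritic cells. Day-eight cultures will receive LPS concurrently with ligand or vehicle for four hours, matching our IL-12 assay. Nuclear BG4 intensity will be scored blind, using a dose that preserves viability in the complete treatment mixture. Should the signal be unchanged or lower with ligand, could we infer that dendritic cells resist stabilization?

Review: Readers will first wonder whether dying cells could explain weak staining, but your dose criterion answers that.

My concern is that the design has no resting baseline. Subtracting a stimulated control reveals a compound's own effect only if the two treatments don't interact. Where both influence the formation of a labile structure, their combination can leave less of it than the compound would alone, and sometimes less than the control.

LPS and pyridostatin interact like this in immortalized mouse macrophages. The ligand's BG4 increase is lost with concurrent or earlier LPS, while co-treatment continues to repress cytokines. Thin evidence from a promoter pull-down suggests that an LPS reference can even produce an apparent decrease. Arrested transcription may be responsible, but that is unproven, as is any extension to dendritic cells. If yours behave similarly, you would describe responsive cells as resistant.

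Please make ligand alone versus vehicle, in unstimulated dendritic cells, the primary comparison, at the dose and four-hour exposure used for IL-12. Retain the two LPS groups so that the pilot covers all four conditions. For each of three independent cultures, divide the ligand-only mean nuclear intensity by the vehicle mean. Ratios consistently above one would support stabilization, and a flat LPS pair beside them would indicate masking. Revise the aim so that any statement about resistance depends on the comparison without LPS.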